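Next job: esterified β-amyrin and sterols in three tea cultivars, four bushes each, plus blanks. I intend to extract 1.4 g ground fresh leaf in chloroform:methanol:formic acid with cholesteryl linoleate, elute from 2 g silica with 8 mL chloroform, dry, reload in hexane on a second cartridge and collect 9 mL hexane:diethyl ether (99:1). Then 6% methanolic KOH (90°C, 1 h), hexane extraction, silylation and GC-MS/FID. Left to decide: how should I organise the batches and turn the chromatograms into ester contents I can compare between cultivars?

This sterol ester method relies on free alcohols staying on silica while their esters elute. Tea wax can be rich in free β-amyrin, which is less polar than sterols and would be indistinguishable from ester-derived amyrin after hydrolysis. Some will probably pass the chloroform step, but its hydroxyl should hold it on the second cartridge in only 1% ether. Substantial carryover is unlikely with dry, unoverloaded silica, and one silylated, unhydrolysed fraction will confirm that. Amyrin esters are more hindered than cholesteryl esters, but an hour in hot KOH should suffice.

Run four batches, each containing one bush per cultivar and a blank, with matched leaf age and randomised order. Include one leaf extract without standard to check native cholesterol. Identify the TMS ethers by MS and quantify by FID against the cholesterol released from your standard. Micromoles of each ester equal the analyte-to-cholesterol area ratio, multiplied by micromoles of cholesteryl linoleate added (649.1 g/mol) and divided by the relative molar response measured with authentic standards. Subtract blanks, divide by leaf mass, and report esterified β-amyrin and each sterol per gram, using a parallel moisture measurement for dry weight. These are whole-leaf contents, including surface esters, with four biological replicates per cultivar.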